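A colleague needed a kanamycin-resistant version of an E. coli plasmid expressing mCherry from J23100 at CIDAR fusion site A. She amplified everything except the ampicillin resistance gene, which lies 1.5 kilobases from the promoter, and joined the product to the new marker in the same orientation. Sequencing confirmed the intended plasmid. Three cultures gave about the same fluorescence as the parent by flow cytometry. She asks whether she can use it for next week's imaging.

Yes, she can go ahead. The thing to check whenever a short promoter appears in a new plasmid is whether the DNA just upstream of its -35 box has changed. RNA polymerase contacts that region, and with a minimal promoter such as J23100 it includes the assembly scar. Moving from site A to site E, for instance, can cost roughly tenfold or more in expression. In that situation she would need to restore the junction or screen random 36-base spacers against the parent's brightness.

Her edit was 1.5 kilobases away. The promoter, the site A scar and the DNA preceding it were all copied together, so polymerase meets the same sequence as before. The replication origin was also retained. Sequencing and a fluorescence comparison with the parent are the appropriate checks for a marker swap, and she has done both.

Adding a spacer would take time and alter a context that already works. She should freeze a stock and start imaging, with the parent and a nonfluorescent strain as routine controls.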